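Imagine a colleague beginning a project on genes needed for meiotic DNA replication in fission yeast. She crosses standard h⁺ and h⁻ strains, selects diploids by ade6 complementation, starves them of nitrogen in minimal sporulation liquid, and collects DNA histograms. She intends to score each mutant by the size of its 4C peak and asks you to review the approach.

Her scoring assumes that every cell attempts meiosis. Such diploids, even wild type, can include cells that mate or fail to express both mating types, probably because mat1 is unstable. Fused pairs might then pass for replicated cells, and nonparticipants for blocked ones. Gating on small cells expressing both mating-type reporters would distinguish arrest from replication, but a new project justifies more uniform strains. She should cross nonswitching H1Δ17 parents with a different antibiotic marker linked to each mat1 allele, select on both drugs, and collect her profiles from those diploids.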